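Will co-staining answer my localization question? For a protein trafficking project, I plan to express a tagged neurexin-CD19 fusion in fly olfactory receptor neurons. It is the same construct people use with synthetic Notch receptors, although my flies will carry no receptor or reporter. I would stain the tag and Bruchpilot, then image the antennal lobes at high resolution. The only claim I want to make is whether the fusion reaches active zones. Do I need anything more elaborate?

A stain tells you where a protein is, and it cannot tell you which neighboring cells that protein would activate. That gap matters when people use overlap with an active-zone marker to argue that a tracer labels only synaptic partners. An overexpressed neurexin fusion can reach active zones and still label projection neurons in the wrong glomeruli. Experience with this differs between labs, so anyone claiming connectivity should test known non-partners in their own preparation.

Your flies have no receptor, and your claim is only about location. Co-staining is the right experiment, and I would do it as follows.

1. Dissect and fix the experimental brains together with siblings lacking the driver. Those will show you the background from your tag antibody.

2. Stain for the tag and Bruchpilot with well-separated fluorophores. Include samples with each stain alone to check for bleed-through.

3. Acquire the channels sequentially, without saturating either, and keep settings constant across samples. Use multicolor beads to check channel alignment, since a small offset matters at this scale.

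4. Outline the expressing terminals and identify the Bruchpilot puncta within them. The antibody also stains active zones of other neurons in the lobe, so scoring the whole field would dilute your measurement.

5. Measure tag intensity at those puncta and the distance from each to the nearest tag peak. Compare against randomized positions within the same terminals, because crowded neuropil produces some overlap by chance.

6. Image the axon shafts as well. This fusion is strong there too, and reaching active zones is a different statement from being confined to them.

7. Summarize by animal, and state your optical resolution so that readers know how close "at" means.

If the tag lies at or beside the Bruchpilot puncta above background, conclude that the fusion reaches active zones and write it up without adding a tracing experiment.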